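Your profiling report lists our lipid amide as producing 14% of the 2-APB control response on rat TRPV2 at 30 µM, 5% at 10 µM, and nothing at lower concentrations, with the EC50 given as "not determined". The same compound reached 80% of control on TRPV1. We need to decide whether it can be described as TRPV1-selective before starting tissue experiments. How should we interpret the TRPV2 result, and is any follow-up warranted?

The result suggests weak TRPV2 activity at high concentrations, and supports describing the compound as preferentially activating TRPV1 over TRPV2 in this assay. "Not determined" means that the response was too small and incomplete to fit a curve. The 5% value is probably near assay noise, while 14% could be either the foot of a real curve or a nonspecific effect, which is common with lipid amides at 30 µM.

The 80% and 14% figures do not give a selectivity ratio, because each is relative to its own control agonist. What matters is the concentration needed at TRPV1. If that EC50 is around 0.3 µM or lower, you have a comfortable window below 10 µM. If the 80% response required 10 to 30 µM, the ranges overlap and we would avoid "selective". Suitable wording is "activates TRPV1, with minimal agonist activity at rat TRPV2 up to 10 µM and 14% of the 2-APB response at 30 µM".

One small follow-up is worthwhile if you plan to publish the claim or work near 10 µM. Test 3, 10 and 30 µM on TRPV2 and parental cells in three independent runs, with matched vehicle, adding 100 µM only if it stays dissolved. A similar signal in parental cells indicates a background effect, whereas one confined to TRPV2 cells and blocked by ruthenium red indicates weak agonism. Adding a half-maximal concentration of 2-APB afterwards will reveal inhibition or potentiation, which an agonist test misses.

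If agonism is confirmed and you need an EC50, use whole-cell recording. Should currents be small or slow, sensitise the channel with one agonist-free heat ramp to about 60 °C, then run the series at 42 °C, since even sensitised responses may be too slow to plateau at room temperature. This may not work for your compound, so check that responses level off and heat the controls identically. The EC50 would apply only to heat-primed channels.

With a good potency window, the tissue work can start now. Use the lowest effective concentrations and confirm that the response disappears with a selective TRPV1 antagonist, such as SB-366791, or in knockout tissue. Ruthenium red blocks both channels, so it cannot make that distinction. This control also matters because lipid amides can act on cannabinoid receptors and TRPA1. If potency is unexpectedly low in tissue, consider FAAH hydrolysis or albumin binding before raising the concentration.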